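When does a reference value stop being valid? Polymer chemists calculate the crystallinity of poly(lactic acid) by dividing its melting heat by a value for the expected crystal form. Adding a plasticizer lets a more ordered form grow at the same temperature. The pure polymer's divisor is then too small, and crystallinity is overstated.

Gene delivery offers a second case. A non-replicating vector described as using either of two receptors is measured on ordinary cells, where the better receptor does most of the work. Cells carrying only the other receive far less than predicted. In both cases, a property of the calibration material is hidden inside the number.

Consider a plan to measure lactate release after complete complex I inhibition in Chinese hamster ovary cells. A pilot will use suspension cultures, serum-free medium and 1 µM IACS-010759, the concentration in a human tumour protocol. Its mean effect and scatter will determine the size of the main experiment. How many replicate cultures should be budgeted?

The calculation depends on a concentration established elsewhere, which predicts that the new cells will behave like the old. The human tumour corresponds to the pure polymer or the ordinary cells, and drug sensitivity is the hidden property. Hamster sensitivity cannot be deduced by analogy. If it is lower, the pilot will understate the effect and call for extra replicates, all measuring partial inhibition.

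Complex I inhibitor doses must be established for each model. Between human lines and mouse melanoma, limited evidence puts the increase at about twentyfold for BAY 87-2243, fivefold for IACS-010759 and twofold for EVP 4593, so there is no single conversion factor. Test a range extending beyond 5 µM in the hamster cells, and select the lowest dose that abolishes FCCP-stimulated maximal respiration. Check that it spares isogenic complex I knockouts over 72 hours with pyruvate and uridine. Run the pilot at that dose, and calculate replicates from its results.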